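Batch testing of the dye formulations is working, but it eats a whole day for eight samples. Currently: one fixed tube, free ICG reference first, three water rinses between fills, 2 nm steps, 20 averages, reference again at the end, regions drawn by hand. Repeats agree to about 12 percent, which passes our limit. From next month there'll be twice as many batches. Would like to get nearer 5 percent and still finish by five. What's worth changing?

I'd cut the wavelengths first and spend some of the saved time on independent refills. Dye spectra are usually broad, so 10 nm steps will cut scanning about fivefold. Keep finer steps only around narrow aggregate peaks, and confirm by thinning out your existing spectra.

To locate the 12 percent, scan one sample five times untouched, then across five refills, and redraw the regions on one scan five times. Also scan water after rinsing out the reference.

- If redrawing varies, a saved region will fix it. Use one anyway to save time, and include the wall.
- If refills vary, suspect leftover rinse water or bubbles. Flush with about three tube volumes of the next sample, then fill slowly.
- If untouched scans vary, allow 20 to 30 minutes of laser warmup and check energy correction before adding averages. A steady fall suggests bleaching.
- If the water shows dye signal, your reference may be coating the tube. Free ICG sticks to PTFE and seems to aggregate there, redshifting its spectrum. Other plastics need checking. Look for an ICG ring where 100 mM copper sulfate in fresh, identical tubing gives a filled disc. If so, try another material, checking for a filled disc and a match to the cuvette spectrum.

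Keep the 20 averages, and the tube and rinses if the blank is clean. Run a reference and water blank every four samples to catch drift and carryover. Use the copper sulfate for this, since it's stable. Run free ICG last, diluting it freshly from a DMSO stock kept dark, because aqueous ICG fades.

Averaging three fills takes a random 12 percent to about 7, so single fills need to reach 8 or 9 to give you 5. Time one run this month, and use duplicates if filling proves the bottleneck.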